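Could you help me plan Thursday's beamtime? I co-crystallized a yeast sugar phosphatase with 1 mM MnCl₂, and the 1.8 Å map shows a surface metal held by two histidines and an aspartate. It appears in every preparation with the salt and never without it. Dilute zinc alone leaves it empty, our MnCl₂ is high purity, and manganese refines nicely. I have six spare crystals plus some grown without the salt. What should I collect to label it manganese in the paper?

Measure the site on both sides of the zinc edge as well as the manganese edge. On one crystal, at low dose, collect anomalous data at 6.50, 6.60, 9.60 and 9.70 keV.

Stray zinc generally outcompetes manganese for ligands like yours, and it could be the main occupant. Your repeats, reagent grade and refinement do not exclude that, and the zinc-only control does not show what binds when MnCl₂ is present. Even a threefold rise at the manganese edge fits a site that is half zinc.

Before those runs, take emission spectra near 12 keV from both kinds of crystal. Scan zinc's edge and each detected metal's edge, and add a pair of datasets for every extra candidate, such as 7.07 and 7.17 keV for iron.

Afterward, make anomalous difference maps with one phase set and resolution cutoff. Because noise differs between datasets, scale to well-ordered sulfurs using A = f″(S) × site peak / mean sulfur peak. Take f″(S) as 0.8 near the manganese edge and 0.4 near zinc's. Then fit the occupancies q:

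A(6.50) ≈ 0.5q(Mn) + 1.0q(Zn)
A(6.60) ≈ 3.9q(Mn) + 1.0q(Zn)
A(9.60) ≈ 2.1q(Mn) + 0.5q(Zn)
A(9.70) ≈ 2.1q(Mn) + 3.9q(Zn)

Quote them loosely, since sulfur signals are faint and B-factors vary. If both pairs show a step, describe a mixed site. Write manganese alone only if good data show no step for its rivals. If the data cannot tell, call the label provisional.

When you can, grow crystals with 10 µM ZnCl₂ plus your 1 mM MnCl₂ and check that zinc's relative signal grows. Avoid millimolar zinc, which may precipitate the protein, and compare filled and empty sites in one crystal form, since packing affects binding.

Evidence on how common such mixtures are is thin. This plan also won't trace any zinc to its source or establish what binds in living yeast.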